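# Placing a purification tag on a receptor that must still signal

## A tagged receptor can bind well yet need far more agonist

A G protein-coupled receptor with a bulky tag on its cytoplasmic tail can pass routine tests yet need far more agonist to respond. In stable HEK293 lines, the human A2A adenosine receptor with a roughly 20 kDa C-terminal protein G/streptavidin-binding peptide (SBP) cassette needs about 20 to 30 times more of the agonist CGS21680 for a half-maximal cAMP response than it does with the equivalent cassette on the N-terminus. It still binds antagonist tightly and reaches a comparable maximum at saturating agonist.

The C-terminus looks like the obvious site, because A2A has a long tail and a short N-terminus with no signal peptide. Those features do not tell you which end tolerates a tag, and the usual validation misses the problem. Antagonist binding does not measure G protein coupling, and a single saturating dose hides lost potency.

The likely reason is that the cassette hinders coupling to the G protein Gs. However, C-terminally tagged lines also carry less receptor, which may explain part of the shift.

## Tag A2A at the N-terminus

Place two protein G domains, a TEV protease site and SBP, in that order, ahead of the full-length receptor. No added signal peptide is needed. An N-terminal FLAG/twin Strep tag of about 5 kDa also gives potent cAMP responses, and both versions appear to signal like untagged receptor. Both allow two-step affinity purification for mass spectrometry, although recovery is low, so plan for plenty of cells.

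## Other receptors, tags and cells

Whether this pattern extends to other receptors, cell types or C-terminal tags, including small epitopes and fluorescent proteins, isn't established, nor is normal receptor regulation with either placement. A C-terminal tag remains reasonable when you need only antagonist binding or have already shown that it preserves agonist potency. Take care with receptors that have a cleaved signal peptide, since a tag placed ahead of it can be lost or disrupt targeting.

In a new system, run full agonist concentration-response curves for tagged and untagged receptor side by side at similar surface expression, since receptor number also affects potency. A shift to higher concentrations, beyond the variation between repeats and clones, means that the tag impairs signalling.

For A2A in HEK293 cells, use an N-terminal tag from the start. For a similar receptor without a signal peptide, try the N-terminus first, and do not assume that a long tail will tolerate a bulky cassette.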